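Bacteria in diluted honey often start growing sooner when catalase is added to destroy peroxide. But catalase can also relieve inhibition by methylglyoxal, another ingredient, so the time gained may exaggerate peroxide's importance. A reagent chosen to remove one influence can quietly remove its neighbour too.

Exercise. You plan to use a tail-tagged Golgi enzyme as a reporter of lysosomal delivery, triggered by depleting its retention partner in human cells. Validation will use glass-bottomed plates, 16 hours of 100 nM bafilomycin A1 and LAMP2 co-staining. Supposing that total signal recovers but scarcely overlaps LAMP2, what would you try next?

Solution. The test ascribes all recovery to one blocked process, although interrupting an earlier one would preserve signal equally well. Digestion corresponds to peroxide here, and transport to methylglyoxal. Bafilomycin also raises Golgi pH, and prolonged exposure can preserve enzyme in that compartment, apparently by halting export. You might discard a working reporter.

Next, isolate lysosomes without bafilomycin from depleted and control cells. Prepare each both untreated and after 24 hours with E64d, leupeptin and pepstatin A, since a reporter digested on arrival may barely register. Check for Golgi contamination, then blot for the tag. Expose for long enough to see small stubs, which can reveal delivery when staining fails, and ask whether the inhibitors raise the lysosomal signal.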